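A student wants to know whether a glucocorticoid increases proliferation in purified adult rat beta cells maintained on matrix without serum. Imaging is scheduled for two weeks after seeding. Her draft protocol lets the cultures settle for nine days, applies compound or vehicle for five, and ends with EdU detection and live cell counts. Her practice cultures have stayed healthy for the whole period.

Move the first dose to day 1, and never past day 3, before adjusting anything else.

**1. Why is the draft likely to miss an active compound?**

These cells can lose their proliferative response to glucocorticoids by day 6 while surviving perfectly well. A flat result from a day 9 start would thus be inconclusive. The evidence for the window is limited, and starts on days 4 and 5 are untested.

**2. How can she keep her imaging date?**

She should lengthen treatment to cover days 1–14, replace medium and compound every three days, and add 10 µM EdU on days 11–14. Continuous exposure keeps drawing cells into the cycle for two weeks, so the effect will not have run out. With methylprednisolone, she can expect roughly half again as many cells.

**3. How could she show that the delay matters?**

She should start one preparation on both day 1 and day 9, keeping exposure and labeling lengths equal and giving each arm vehicle controls of matching age. Stimulation in the early arm alone confirms a timing effect.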